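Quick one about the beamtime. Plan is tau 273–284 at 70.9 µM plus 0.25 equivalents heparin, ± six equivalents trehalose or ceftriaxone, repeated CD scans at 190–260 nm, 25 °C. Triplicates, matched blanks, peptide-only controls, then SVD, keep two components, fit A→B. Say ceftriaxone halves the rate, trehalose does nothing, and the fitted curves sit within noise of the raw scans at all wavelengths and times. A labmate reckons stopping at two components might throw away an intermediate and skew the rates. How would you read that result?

Your labmate's worry is testable with what you already have. CD here reports the population-weighted backbone conformation, so an intermediate with its own spectrum would leave residuals that rise and fall at particular wavelengths. Comparing the fit with the SVD reconstruction could conceal that, but you compared it with the raw scans, and it sits within noise everywhere. Whatever you discarded is therefore noise-sized. An intermediate could still hide if it were scarce, short-lived or spectrally just a blend of A and B, but extra components wouldn't recover it. Truncation errors that small are very unlikely to create a twofold rate difference.

The other thing to consider is ceftriaxone itself, which is chiral and absorbs strongly in the UV at about 425 µM. Matched blanks remove its own CD, and a constant leftover offset would shift the fitted spectra without changing the rate. Its absorbance could add noise near 190 nm, but with the detector in range it wouldn't stretch the time course. It could also shade the peptide if the beam were driving the change, but then your peptide-only scans should drift too. If ceftriaxone did nothing to the conversion, you would expect a noisier trace with the same half-time.

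I'd read the result as it stands: A→B describes the data adequately, ceftriaxone halves the apparent rate of heparin-induced conformational conversion, and trehalose has no detectable effect at this dose. Keep two components and show your labmate the residuals. Just report it as having no resolvable intermediate, with the molecular mechanism left open.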